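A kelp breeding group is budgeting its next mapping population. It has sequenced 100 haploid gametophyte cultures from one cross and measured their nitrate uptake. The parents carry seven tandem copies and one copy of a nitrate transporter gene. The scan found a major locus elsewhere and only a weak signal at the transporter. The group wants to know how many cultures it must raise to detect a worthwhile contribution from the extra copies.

The answer depends on the contrast the offspring actually carry. Let each copy add b to uptake. Faithful inheritance would separate the marker classes by 6b. However, an array can change length without altering its flanks. If the classes average m₁ and m₀ copies, their expected separation is b(m₁ − m₀).

The retained fraction is thus f = (m₁ − m₀)/6. Since sample size varies roughly with the inverse square of the effect, a marker test needs 1/f² times the number calculated under faithful inheritance. Means of three and one would require about nine times as many cultures.

There is no dependable general value for f, so measure it before budgeting. For every phenotyped culture, divide mean deduplicated depth across the repeat unit by single-copy flank depth.

These counts also recover the information that markers lose. Regress uptake on copies within each major-locus genotype, since slopes may differ, and report confidence intervals. The existing cultures may settle the question. If they do not, size the new population by simulating this direct test with the observed copy distribution and residual variance in each background.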